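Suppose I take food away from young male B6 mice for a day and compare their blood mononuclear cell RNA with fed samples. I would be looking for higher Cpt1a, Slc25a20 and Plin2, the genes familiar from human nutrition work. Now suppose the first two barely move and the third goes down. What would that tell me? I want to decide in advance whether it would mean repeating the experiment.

It wouldn't tell me that the fast had failed. Those PPARα targets can behave just that way after a perfectly good 24-hour fast in these mice, so insisting on the human pattern could cost me usable RNA.

What I need to see is whether Srebf1, Insig1 and Scd1 go down. They belong to the SREBP-1 pathway and fall with fasting in these animals, probably in response to lower insulin. I should use Srebf1a primers for the first, and read the group as a whole, since some mice will shift only a little.

Not every lab sees the same thing, so I'll measure both trios before abandoning either. That means fed and fasted blood from the same animals, a week apart at the same hour, with reference genes I have shown to be steady. Weight loss and raised ketones will verify the fast itself.

With no response in either trio, I'd go through group size, baseline feeding, detection limits and cell composition. With the SREBP-1 trio down, I'll keep the samples and carry on without a repeat.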